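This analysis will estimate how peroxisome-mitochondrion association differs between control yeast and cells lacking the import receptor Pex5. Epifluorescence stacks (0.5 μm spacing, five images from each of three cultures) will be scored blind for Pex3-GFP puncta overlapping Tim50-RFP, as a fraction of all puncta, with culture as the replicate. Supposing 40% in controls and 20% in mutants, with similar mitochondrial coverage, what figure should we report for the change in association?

Pex3 reaches the peroxisomal membrane independently of Pex5, so puncta remain scorable in the mutant. Each punctum is scored for overlap and the total is the denominator, so having fewer peroxisomes would reduce precision without itself lowering the fraction. The chance that any one punctum overlaps a mitochondrion depends mainly on mitochondrial coverage, which is similar in both strains.

We will therefore report that association falls from 40% to 20%, a decrease of 20 percentage points, or 50% relative to controls. The five images will be pooled within each culture, and the confidence interval for the difference will be calculated from the three culture values per strain.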